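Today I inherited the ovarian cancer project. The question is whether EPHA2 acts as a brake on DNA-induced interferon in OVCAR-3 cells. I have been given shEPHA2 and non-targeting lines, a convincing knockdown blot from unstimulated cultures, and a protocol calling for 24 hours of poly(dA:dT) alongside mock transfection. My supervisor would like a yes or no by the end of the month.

Most people would trust that blot and run only IFNB1. But stimulation might bring EPHA2 back in the silenced cells alone, hiding a real brake. The precedent is thin and concerns mRNA, so I'll look directly.

I'll measure EPHA2 in every harvested sample, subtract the reference Cq, and work out 2^−(ΔCq_shEPHA2 − ΔCq_control) with and without DNA. If DNA drives it toward 1, matching IFNB1 levels won't justify a no. I'll then need a knockout, which doesn't depend on a hairpin continuing to work.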